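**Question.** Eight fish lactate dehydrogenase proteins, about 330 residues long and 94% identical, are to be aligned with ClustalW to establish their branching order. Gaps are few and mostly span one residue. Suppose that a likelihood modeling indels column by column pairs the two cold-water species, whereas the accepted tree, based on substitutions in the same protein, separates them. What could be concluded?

**Model answer.** The new analysis draws its extra evidence from features that another program has inferred. When estimates are treated as observations, their systematic errors become signal, and the method that uses more of them can be the less accurate one.

Gap positions are such estimates. ClustalW tends to compress columns, placing unrelated residues together. The indel model assumes that they are homologous and permits at most one insertion per column, so it must give merged columns false histories. The cold-water pairing could reflect those histories, and announcing a single origin of cold tolerance would be premature.

Nor does 94% identity make the new tree preferable. In DNA at that identity, ClustalW can turn the indel model's topological lead into a slight deficit against gaps treated as missing, even while a score including branch lengths still favors it. The same is plausible for proteins, but unestablished. So far, we could conclude only that the analyses disagree.

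To learn which deserves more weight, simulate matching protein families, remove their gaps, and realign with the same ClustalW settings. Compare how often each gap treatment recovers the topology before and after realignment, with a bootstrap interval over simulated trees. Use the realigned ranking, and if the methods differ by only a few percent, report the pairing as unresolved.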